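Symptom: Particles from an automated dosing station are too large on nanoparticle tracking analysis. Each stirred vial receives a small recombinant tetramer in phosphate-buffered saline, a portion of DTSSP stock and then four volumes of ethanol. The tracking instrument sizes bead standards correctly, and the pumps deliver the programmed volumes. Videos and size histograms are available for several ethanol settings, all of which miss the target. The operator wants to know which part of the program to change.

Likely cause: DTSSP is present while the particles assemble. Diameter can rise with its dose, probably because it makes temporary contacts between crowded clusters permanent, although that mechanism is untested. Ethanol volume tends to be a much weaker control.

Remedy: Delete the early DTSSP addition.

1. Dose four volumes of ethanol at 1 mL/min into 1 mL of 3 mg/mL protein, stirring at 600 rpm at room temperature.
2. Spin at 15,000 × g for 15 minutes and sonicate into 1 mL of amine-free buffer.
3. Only now add DTSSP to 5 mM, and stir for one hour at 4 °C.
4. Quench for 15 minutes with 30 mM Tris, pH 7.4.
5. Spin at 20,000 × g for 30 minutes at 4 °C and sonicate into buffer.

Verification: The evidence comes from one protein, so track replicate batches from both programs in the same aqueous buffer. Also measure protein recovery. If the unfixed cores dissolve, restore only the lowest early dose that keeps them intact.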